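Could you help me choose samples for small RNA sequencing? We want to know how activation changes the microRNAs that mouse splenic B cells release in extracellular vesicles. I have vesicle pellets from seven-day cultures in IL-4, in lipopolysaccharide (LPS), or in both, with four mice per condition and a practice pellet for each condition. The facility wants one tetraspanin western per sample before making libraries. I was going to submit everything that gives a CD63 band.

Your IL-4-only arm is what catches my eye, because a CD63 requirement could remove your entire baseline. The tetraspanins detectable in these vesicles depend on the stimulus. CD63 is strong with LPS plus IL-4, weak with LPS and unreliable with IL-4 alone. CD81 is strong in both LPS conditions but also unreliable with IL-4 alone. Only CD9 is dependable in all three, so use it throughout.

1. Confirm CD9 detection in each practice pellet. The pattern rests on limited blot evidence, and the CD63 reporter in the mice behind it may inflate CD63 after activation.
2. Process cell-free medium identically, since serum can supply CD9.
3. Run about 10 µg per sample under non-reducing conditions beside cell lysate, and check loading with Ponceau.
4. Cut near 50 kDa, probing below for CD9 and above for calnexin.
5. Submit samples with CD9 clearly above the medium control and no calnexin, provided the lysate shows calnexin. Check a known CD9-positive sample before excluding any blanks.

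Passing does not guarantee good libraries, so keep the facility's RNA checks.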